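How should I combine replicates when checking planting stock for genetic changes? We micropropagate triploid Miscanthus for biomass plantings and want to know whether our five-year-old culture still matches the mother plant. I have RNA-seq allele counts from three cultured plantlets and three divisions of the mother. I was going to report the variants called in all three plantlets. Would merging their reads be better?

Either choice could pass a stock in which most plants have lost a chromosome segment. Plantlets from one culture can carry different deletions or be chimeric. An intersection drops a deletion whenever one sampled plantlet lacks it. Merging a deleted and an intact sample equally puts the lost allele near 1/6, which still looks heterozygous.

Keep your three-way rule for point markers. For large changes, start with sites heterozygous in every maternal sample, with depth above 10 and more than five reads per allele. Plot each plantlet against that baseline separately, looking for allele loss across adjacent genes. Surviving heterozygous sites should move toward 1/2. Accept partial losses too, and judge noise from comparisons among the maternal samples.

Follow up even regions found in a single plantlet. Sequence a couple of sites per region in genomic DNA from dozens of plants and several organs, with the mother as a control. This checks for allele-specific expression, prevalence and chimerism. Confirm copy number by digital PCR, and remember that your scan misses unexpressed and homozygous regions.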